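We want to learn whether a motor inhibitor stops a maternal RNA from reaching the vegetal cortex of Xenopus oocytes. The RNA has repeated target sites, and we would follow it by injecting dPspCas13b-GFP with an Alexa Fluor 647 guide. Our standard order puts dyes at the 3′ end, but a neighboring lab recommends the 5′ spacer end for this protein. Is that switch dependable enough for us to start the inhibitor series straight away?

A rushed experiment could report that the RNA never reached the cortex when the guide had simply failed to label it. In zebrafish embryos, dPspCas13b labeling disappears when Cy3 sits on the guide's 3′ direct repeat, the position your standard order would use. Synthetic guides with Cy3, 2′-O-methyl 3′-phosphorothioate or both on the 5′ spacer end work there, and give cleaner signal than unmodified transcribed guides.

Your neighbors' advice is thus dependable for Cy3 in zebrafish. For an Alexa dye in frog oocytes I would expect it to help, though I would not stake the series on it.

Choose one spacer and prepare three guides: 5′ Alexa with a native repeat, your standard 3′ Alexa, and an unmodified version. Inject equal doses, with the same amount of protein, into untreated oocytes of one stage. Compare signal-to-noise in the GFP channel, which all three share, and use single-molecule FISH to confirm that the signal marks your RNA. Put the 5′-Alexa guide first in line, and start the inhibitor series with it if it gives clear, confirmed labeling.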